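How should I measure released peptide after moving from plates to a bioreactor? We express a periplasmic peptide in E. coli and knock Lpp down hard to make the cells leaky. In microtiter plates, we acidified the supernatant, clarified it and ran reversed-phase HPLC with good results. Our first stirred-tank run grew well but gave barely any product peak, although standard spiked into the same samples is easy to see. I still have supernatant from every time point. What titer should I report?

Hold off on reporting, because your preparation may be losing nearly all the product. Strongly depleted cells shed outer membrane vesicles, which probably enclose peptide and resist acid extraction. Your spike is free peptide, so it cannot test this. Plates can also assay correctly while reactors fail, possibly because extra magnesium and calcium stabilize vesicles.

Make a gel your primary assay.

1. Pellet the cells and keep untreated supernatant from each time point. Avoid acid precipitation, filtration and ultracentrifugation, which may remove vesicles.
2. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Put a purified peptide dilution series on every gel, and include a preinduction sample to reveal comigrating host proteins.
3. Stain with Coomassie and measure the intact band, excluding fragments. Stay within the standards' linear range.
4. Divide micrograms in the band by microliters of original supernatant loaded to get g/L. For titer per liter of broth, multiply by the broth's liquid volume fraction.
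5. Run HPLC on the same early, middle and late samples, and adopt it only if the methods agree within replicate error throughout. If you see a clear band but little peak, report the gel estimate. Confirm an uncertain band by immunoblot or mass spectrometry.
6. Compare again whenever medium, scale or knockdown strength changes. Check alternative extractions against the gel too, since even urea may not open vesicles.

To investigate a mismatch, blot supernatant for OmpA against a control without knockdown, and estimate lysis from extracellular DNA. Elevated OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

The evidence is limited to one fusion peptide in one host background, and enclosure and the cation effect are inferences. Densitometry is also less precise than HPLC, and it counts enclosed product that purification may not recover.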